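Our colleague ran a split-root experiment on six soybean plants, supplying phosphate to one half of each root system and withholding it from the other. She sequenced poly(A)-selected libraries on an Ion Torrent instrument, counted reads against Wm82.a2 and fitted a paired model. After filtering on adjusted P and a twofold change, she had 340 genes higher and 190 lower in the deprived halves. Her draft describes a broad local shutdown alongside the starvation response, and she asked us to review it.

Most people would first test the shutdown by tightening the cutoffs, limiting multimapping and dropping splice variants. Those filters can all pass the dozens of ribosomal DNA (rDNA) segments that Wm82.a2 lists as genes. If the deprived samples carried less residual rRNA, these models fall together, and one difference gets counted dozens of times. Neither pairing nor the choice of sequencer prevents this. The block can fill a quarter to a third of one direction, so steps 1 and 4 matter most.

1. Identify the models by sequence, because their descriptions may be blank or misleading. Compare transcripts with nuclear and organellar rRNAs, starting at about 90% identity over 100 bases, and inspect borderline matches. Keep ribosomal protein genes as a separate category, since they make real mRNAs.

2. For each library, calculate f as rRNA-matching reads divided by total reads, counting each read once. Do this despite the poly(A) selection, and plot f by treatment and extraction batch. After normalization to mRNA, flagged models should shift by roughly the between-treatment ratio of f/(1−f).

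3. Remove flagged models, keep one entry per locus, renormalize and refit the paired model. Calculate RPKM as 10^9 × count / (length in bases × mapped non-rRNA reads), and apply any abundance cutoff to the higher group's mean.

4. Report higher and lower totals both with and without the rDNA models. Only then decide whether there is a shutdown to explain.

5. Check whether surviving hits follow f within each treatment. Any that do may be missed rDNA models or effects of library preparation.

These precautions rest on limited evidence and have not been benchmarked. If her fractions are low and balanced, little should change. If they differ, extraction is a possible cause, and claiming a real change in rRNA would require an independent assay on unselected RNA.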